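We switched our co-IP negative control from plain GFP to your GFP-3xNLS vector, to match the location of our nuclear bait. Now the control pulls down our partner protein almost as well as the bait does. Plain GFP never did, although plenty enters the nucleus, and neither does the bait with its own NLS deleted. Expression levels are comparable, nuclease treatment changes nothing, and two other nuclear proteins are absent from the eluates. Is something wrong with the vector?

The vector is probably fine. Your partner most likely binds the NLS itself, either through importin alpha/beta or through an acidic patch. That would also explain why deleting the bait's NLS abolishes binding.

1. Blot the eluates for both importins, then repeat with NLS peptide competitor versus a mutant peptide. Specific competition confirms NLS dependence.
2. Add GTP-loaded RanQ69L, around 5 µM, to the lysate. Loss of the partner points to an import complex. If binding persists but drops at 300 mM NaCl, suspect direct charge binding.
3. Replace the bait's NLS with M9, which uses transportin, and use GFP-M9 as the control. Retained binding supports an interaction beyond the NLS.

If binding disappears, test purified proteins, since the native NLS could be a real binding site. If it fits K-(K/R)-X-(K/R), also mutate only X, which importin usually tolerates. A mutant that stays nuclear but loses the partner implicates the motif beyond import, while retained binding leaves that open.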